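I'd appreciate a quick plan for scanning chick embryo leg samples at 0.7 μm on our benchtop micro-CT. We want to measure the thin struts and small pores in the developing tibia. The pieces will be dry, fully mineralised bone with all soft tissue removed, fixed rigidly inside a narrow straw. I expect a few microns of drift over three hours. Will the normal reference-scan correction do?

Yes, it will. Realignment falls short when a specimen changes shape, as the moist membranes of early chick embryos can during submicron scans. That is where an aluminised Mylar wrap is worth adding.

Your pieces are dry, rigid bone, so a small drift moves the whole specimen together, which is exactly what the correction handles. Secure the straw, let the mount settle, set the exposure for bone and collect the reference scan. Apply the usual realignment, then reconstruct and measure your struts and pores without a wrap.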